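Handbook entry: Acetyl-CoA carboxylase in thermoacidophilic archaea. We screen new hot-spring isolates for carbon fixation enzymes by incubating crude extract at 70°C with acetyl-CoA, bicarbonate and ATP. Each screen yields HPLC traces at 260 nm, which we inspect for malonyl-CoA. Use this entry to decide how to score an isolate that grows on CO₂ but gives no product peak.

In hot extract, malonyl-CoA can hydrolyze too quickly to accumulate, and the malonate released is invisible at 260 nm. Look for that acid before scoring an isolate negative.

1. Repeat the incubation with 40 mM NaH¹³CO₃, stopping portions at 0, 5 and 10 minutes. The label identifies newly fixed carbon.
2. Include mixtures lacking ATP or acetyl-CoA, because true activity requires both.
3. Dry under nitrogen. Avoid hot acid, which decarboxylates malonate.
4. Heat in 1:1 MTBSTFA and anhydrous acetonitrile at 70°C for 30 minutes to make the acid volatile.
5. Follow malonate by GC-MS at its calculated [M−57]⁺ masses, m/z 275 unlabeled and 276 labeled. Later intermediates are poorer targets, since hydrolysis can prevent their formation.
6. Subtract natural M+1 using an unlabeled standard, because natural isotopes also contribute at 276.

Score rising, ATP- and substrate-dependent labeling as a qualitative positive. This procedure is adapted from a methylmalonate assay with limited validation, so spike malonyl-CoA into extract at 70°C and check that malonate appears and survives. If the thioester persists, HPLC is adequate.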